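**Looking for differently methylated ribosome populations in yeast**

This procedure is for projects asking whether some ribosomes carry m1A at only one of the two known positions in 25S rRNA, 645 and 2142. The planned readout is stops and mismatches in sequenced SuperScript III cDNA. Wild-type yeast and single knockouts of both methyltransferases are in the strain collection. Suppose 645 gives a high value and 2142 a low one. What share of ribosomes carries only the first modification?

1. **Do not subtract one signal from the other.** With SuperScript III, 645 reports roughly its true methylation, but 2142 reports much less despite being equally methylated. Subtraction would count undetected methylation as a ribosome population. Similar-looking flanking bases do not make the comparison safe.

2. **Score each position separately.** Add the reads that stop to those that mismatch, and divide by all that arrive, whether they stop or continue. Take this as a plausible starting floor for occupancy, the fraction methylated. The remaining reads cannot all be counted as unmethylated molecules.

3. **Do not resequence to settle the gap.** Greater depth improves precision, but a poorly detected site still looks like a lightly methylated one. The shortfall probably comes from the enzyme crossing m1A and inserting the correct T, which yields an ordinary read.

4. **Purify 25S rRNA from each single knockout.** This is the essential step for an independent check, because digestion to nucleosides destroys the information about position. Each site has its own methyltransferase, so each knockout supplies RNA with just one m1A site.

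5. **Measure each preparation both ways.** Sequence one aliquot. Digest another and determine m1A per 25S molecule by liquid chromatography–mass spectrometry, including an isotope-labelled standard for quantification. Sharing the preparation keeps differences between cultures from being mistaken for differences between methods.

6. **Compare the ratios.** Divide the value for 2142 by that for 645, first for signal and then for occupancy. A discrepancy larger than measurement error demonstrates unequal detection.

7. **Match the claim to the evidence.** Occupancies are averages over molecules, so even equal values do not show that both marks sit on the same ribosomes. From sequencing alone, write that 2142 has the weaker signal. Propose an excess of ribosomes methylated only at 645 when, and only when, independent measurement shows higher occupancy there.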